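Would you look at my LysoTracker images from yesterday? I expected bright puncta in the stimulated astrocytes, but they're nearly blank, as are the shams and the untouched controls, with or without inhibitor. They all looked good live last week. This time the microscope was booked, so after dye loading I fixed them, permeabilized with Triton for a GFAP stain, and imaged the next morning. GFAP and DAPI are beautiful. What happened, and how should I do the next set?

The fixation and Triton almost certainly washed the dye out. LysoTracker accumulates because lysosomes are acidic. Fixation collapses that gradient, and detergent removes most of what remains. That explains why every group is blank while GFAP and DAPI look fine, so these images say nothing about your stimulation.

For the next set, load 50 to 75 nM for 30 minutes at 37 °C and image live straight away, keeping the timing identical between groups. Hoechst will give you nuclei. Include a well given 100 nM bafilomycin for an hour, which should go dark. If you need GFAP in the same cells, use gridded dishes, then fix, stain and find the same fields again. Book the microscope before you load.

If you have to fix, LysoTracker Red DND-99 partly survives 4% paraformaldehyde, whereas the green version does poorly. Skip detergent and methanol, image the same day, and treat intensity as qualitative. For a dependable fixed readout, stain LAMP1 or LAMP2 with GFAP, using 0.05 to 0.1% saponin throughout. That reports lysosome abundance and position, though not acidity.

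Yesterday's coverslips may still be useful. Reloading LysoTracker won't work, but if you can unmount them, try LAMP1 or cathepsin D in a free channel, accepting that Triton may have weakened the staining.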